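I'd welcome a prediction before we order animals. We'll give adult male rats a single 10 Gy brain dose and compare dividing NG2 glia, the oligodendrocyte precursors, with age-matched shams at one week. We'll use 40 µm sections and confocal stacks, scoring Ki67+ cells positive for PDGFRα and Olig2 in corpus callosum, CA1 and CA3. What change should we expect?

Any forecast depends on whether your cell definition holds after treatment, since a count swells when another responding population meets it. That happens when NG2 staining defines precursors: dividing microglia can carry the label and stay branched without a lesion, and they rise about eightfold in young adults. Such counts need Iba1 exclusion.

But the intruder has to pass the scoring rule. Although you call these cells NG2 glia, you identify them by PDGFRα with Olig2, a combination that excludes microglia.

Expect dividing precursors roughly to double in corpus callosum, triple in CA1 and rise sixfold in CA3. Run the panel as planned, and report each region separately.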